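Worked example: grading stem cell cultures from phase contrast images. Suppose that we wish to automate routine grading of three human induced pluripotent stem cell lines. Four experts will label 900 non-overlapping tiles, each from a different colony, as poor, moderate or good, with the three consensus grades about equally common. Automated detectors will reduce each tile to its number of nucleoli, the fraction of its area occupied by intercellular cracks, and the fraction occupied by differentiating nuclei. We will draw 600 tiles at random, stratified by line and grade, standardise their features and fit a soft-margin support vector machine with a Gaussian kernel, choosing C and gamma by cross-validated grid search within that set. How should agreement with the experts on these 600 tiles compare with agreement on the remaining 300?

Agreement should be similar in the two sets, probably a few percentage points higher on the 600 training tiles.

A Gaussian kernel can draw very intricate boundaries, so we might ask whether it will memorise a dataset of this size. Here, however, it sees only three numbers per tile and has about 200 examples of each grade, which is ample for placing smooth boundaries in three dimensions. Memorising individual tiles would require a very narrow kernel and a high penalty for errors. Such settings predict the omitted folds poorly, so cross-validation will reject them. Choosing the best of many settings adds some optimism, but little when only two parameters are tuned on 600 examples.

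The remaining 300 tiles are also a fair comparison. They come from the same lines in the same grade proportions, and no colony contributes to both sets. Ambiguous expert grades, and anything the three features fail to capture, will limit agreement in both sets alike.

Sampling variation is about as large as the expected gap. If true agreement were 85%, for illustration, the standard error on 300 tiles would be roughly two percentage points, so the held-out score could even come out slightly higher. A result such as 87% on the training tiles and 84% on the rest would be unremarkable, and we would report the latter as the expected performance on new tiles from these lines.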